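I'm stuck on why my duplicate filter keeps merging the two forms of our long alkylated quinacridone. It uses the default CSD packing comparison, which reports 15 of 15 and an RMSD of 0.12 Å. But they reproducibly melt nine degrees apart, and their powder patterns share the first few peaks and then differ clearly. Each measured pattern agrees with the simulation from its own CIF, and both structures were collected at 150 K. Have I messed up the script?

Your script is probably fine, but the default 15-molecule cluster is likely too small. With long, flat molecules, the nearest neighbours can all lie within one stack, layer or double layer, so two forms with the same layers stacked differently can match perfectly. A common layer spacing would also explain the shared first peaks. Your melting points and powder patterns are good evidence for two distinct polymorphs.

I'd work through it in this order:

1. View the 15-molecule overlay in Mercury. If the cluster never crosses the alkyl chain ends into the next layer, or stays within one double layer, it hasn't tested the full stacking.
2. Rerun with 30, 50 and, if necessary, 80 molecules. In the Python API, change settings.packing_shell_size on your PackingSimilarity object. The match should become partial once the cluster reaches the differing layers, so choose a size comfortably beyond that point.
3. Make sure the script requires nmatched_molecules to equal the requested shell size. A hard-coded threshold of 15 or more will still merge them, as can an RMSD-only test, because RMSD covers only the molecules that matched.
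4. If large clusters still match completely, check that the full chains are being compared and that disorder handling hasn't removed the atoms that differ. Then tighten the tolerances from 20% and 20° to about 10% and 10°, since a modest layer slip can pass the defaults.

To keep the filter fast, retain 15 molecules as a first pass and apply the larger shell only to pairs that match. Add a simulated powder comparison before merging, using roughly 10 to 35° 2θ for copper radiation so that the strong shared low-angle peaks don't dominate the score. Flag disagreements for inspection, especially when collection temperatures differ. XPac is a useful cross-check on those pairs, since a shared layer should appear as 2-D similarity. It can report 3-D similarity by matching only alternate molecules, though, so merge them only if its match includes every molecule and the larger cluster also overlays completely.

Keep these two forms as a permanent test that must stay separate, alongside two determinations of one form that must merge. It's also worth rerunning everything the filter has already discarded, because it may have hidden other polymorphs the same way.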